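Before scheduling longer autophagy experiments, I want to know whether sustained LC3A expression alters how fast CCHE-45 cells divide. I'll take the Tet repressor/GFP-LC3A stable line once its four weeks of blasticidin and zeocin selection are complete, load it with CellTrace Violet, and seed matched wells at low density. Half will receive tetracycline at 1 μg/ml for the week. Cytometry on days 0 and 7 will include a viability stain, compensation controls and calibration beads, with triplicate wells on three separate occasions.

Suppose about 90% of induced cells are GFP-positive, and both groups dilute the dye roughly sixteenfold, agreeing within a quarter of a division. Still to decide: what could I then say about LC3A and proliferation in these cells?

Only the induced wells receive tetracycline, which can inhibit mitochondrial translation and slow growth in its own right. Could that distort the comparison? At 1 μg/ml, an ordinary induction dose, any such effect should be small, and it would push the induced cells towards slower division. To produce matching results, it would have to cancel a growth advantage from LC3A almost exactly, on all three occasions. That is too unlikely to change the interpretation.

The assay had room to show a difference. Sixteenfold dilution corresponds to about four divisions in seven days, or a doubling time of roughly 42 hours, so both groups were cycling and the dye was within its useful range. With about 90% of induced cells GFP-positive, the few nonexpressers could not hide a substantial effect. The beads make days 0 and 7 comparable, and compensation and viability gating take care of spillover and dead cells.

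A quarter of a division out of four is about 6%, or roughly two to three hours per cycle. I could therefore say that inducing GFP-LC3A for a week did not appreciably change the division rate of viable CCHE-45 cells under these conditions, with the groups agreeing to within about 6%. I'll report the difference in divisions for each of the three runs and schedule the longer autophagy experiments with the same seeding density and passage timing for both groups.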